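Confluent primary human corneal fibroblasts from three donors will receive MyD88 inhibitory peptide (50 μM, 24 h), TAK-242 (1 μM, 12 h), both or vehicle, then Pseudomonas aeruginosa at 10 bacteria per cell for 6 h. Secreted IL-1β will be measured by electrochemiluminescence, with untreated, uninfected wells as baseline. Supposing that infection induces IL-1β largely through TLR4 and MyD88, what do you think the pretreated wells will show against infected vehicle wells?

TAK-242 blocks signalling from the intracellular domain of TLR4, while the peptide interferes with MyD88 dimerization. Both concentrations are conventional, and the pretreatments allow ample time for uptake. If infection drives IL-1β mainly through this route, either should reduce production of the precursor and hence the amount secreted over 6 hours.

One might wonder whether 12–24 hours with the inhibitors could itself provoke IL-1β and conceal the inhibition. To do so, it would have to generate a signal comparable to that from live Pseudomonas at ten bacteria per cell. That is unlikely. Resting fibroblasts hold little pro-IL-1β, so mild stress has little to release, and these compounds suppress a major route to making more. Such exposures are also generally well tolerated by confluent cultures. Any small rise in background should not alter the comparison with infected vehicle wells.

Because the two targets lie in the same pathway, their effects should overlap. The combination may add something, since peptide inhibition is usually incomplete and TAK-242 also blocks the TRIF branch of TLR4 signalling. Comparisons should be made within each donor, as absolute secretion will vary.

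All three pretreatments should give clearly less IL-1β than infected vehicle wells. The combination should be as low as, or somewhat lower than, the better single inhibitor, and will probably remain a little above the uninfected baseline.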